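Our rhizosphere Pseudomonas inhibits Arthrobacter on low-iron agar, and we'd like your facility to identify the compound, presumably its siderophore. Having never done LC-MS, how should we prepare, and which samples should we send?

First, repeat the assay with 100 µM ferric chloride added. Losing inhibition fits a siderophore or another iron-regulated compound, while persistence points away from iron sequestration.

Grow three cultures in your low-iron assay medium without agar and three with added iron, for about 48 hours at 28 °C. Use plastic or acid-washed flasks, and avoid detergents and added chelators, which interfere with LC-MS. Centrifuge, filter at 0.22 µm, and check that the low-iron filtrate inhibits Arthrobacter.

Send about 2 mL of each filtrate, plus uninoculated medium, on dry ice, keeping frozen spares. Send the pellets too, as hydrophobic inhibitors can stay with cells. If activity appears only on plates, send agar from the clear zone and from uninoculated plates.

Include the medium recipe, assay results and any strain identification, and request untargeted high-resolution LC-MS/MS. Expect candidate identities, which you can link to inhibition by assaying fractions, then the purified compound at the concentration your strain makes. An inactive siderophore mutant alone won't settle it, since disabling that pathway may also remove a separate inhibitor.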